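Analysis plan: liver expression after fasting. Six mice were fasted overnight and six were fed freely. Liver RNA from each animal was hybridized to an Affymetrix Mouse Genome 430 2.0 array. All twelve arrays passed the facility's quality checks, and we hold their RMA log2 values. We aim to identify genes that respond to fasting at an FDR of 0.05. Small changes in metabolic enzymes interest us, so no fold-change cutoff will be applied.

Before testing, we will inspect the summarized values for intensity-dependent skew. RMA can leave this distortion, particularly when more genes move in one direction than the other. Between groups, it makes unchanged, low-variance genes significant and could account for most of a long list of modest changes. Among replicates, it inflates variance and hides real responses.

We will plot the fasted-minus-fed difference in mean log2 expression (M) against the average of those means (A), with a lowess curve. Each array will also be plotted against a reference r, each probe set's mean across arrays after trimming 25% from each end. If the bulk follows M = 0, testing will proceed directly. A tilt, arch or S will trigger global rank-invariant set normalization:

1. We will remove control probe sets, leaving N rows.
2. We will rank rows within each array and compute each row's rank variance across all twelve arrays.
3. We will discard the (N − 5000)/4 rows with the highest rank variance, re-rank and repeat, for four rounds in total, leaving 5,000. Re-ranking is needed because strongly regulated genes displace unchanged ones.
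4. For each array's values x, we will calculate M = x − r and A = (x + r)/2.
5. We will fit a lowess curve f(A) to M with span 0.25, using only the invariant set, since fitting all genes could erase real fasting responses.
6. We will interpolate the curve for every probe set and test x − f(A).

Each curve must track its invariant points. If intensity coverage is uneven, we will widen the span toward 0.5 and watch the extremes. We will confirm flatter plots and lower average replicate variance, and report gene lists from before and after correction.

The method requires many unchanged genes across the intensity range. It cannot recover a uniform global shift or remove gene-specific batch effects. Lost hits will be described as suspect rather than proven false.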